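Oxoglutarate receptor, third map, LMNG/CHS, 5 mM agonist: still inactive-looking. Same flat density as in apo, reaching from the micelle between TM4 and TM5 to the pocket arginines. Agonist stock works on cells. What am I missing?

My best bet is that the density is CHS, and that it's keeping your agonist out. A flat sterol could lie between TM4 and TM5 with its succinate end on the arginines that normally recognise oxoglutarate. That would explain its presence in apo, and why the stock works on cells, which have no CHS. It is so concentrated in the micelle that even 5 mM agonist could lose.

I'd work through the possibilities in this order:

- CHS is occupying the pocket. Fit it into your best map and see whether the carboxylate reaches the arginines, though a good fit won't prove competition. Then purify without it from solubilisation onwards, using LMNG alone or with GDN, as a late exchange may leave it bound. Keep agonist present throughout, from a neutralised stock.
- The receptor needs a transducer. Many GPCRs look inactive with agonist alone, although that wouldn't explain the density. If you haven't already, coexpress an engineered Gq with Gβγ, assemble in membranes with agonist and apyrase, and add scFv16 if your construct binds it. Remove any mutations or fusion that favour the inactive state.
- A lipid has copurified. Suspect this if the density survives in a prep that never saw CHS or GDN, and try identifying it by LC-MS of an organic extract against a buffer blank.

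Before collecting a fourth dataset, split one batch of membranes into LMNG/CHS, LMNG alone and LMNG/GDN. Test each for G protein association, with and without agonist, by pull-down or fluorescence SEC. Coupling that appears only without CHS would strongly support the idea and tell you which prep to freeze. GDN has a steroid group too, but no carboxylate to compete for the arginines.

Collect a matching CHS-free apo dataset too, to separate the agonist's effect from that of removing CHS. Classify both on the pocket and the TM4/TM5 gap, since a consensus map can hide an agonist-bound minority.

If the receptor falls apart without CHS, move it promptly into nanodiscs containing ordinary cholesterol, or stabilise the complex with NanoBiT tethering. Keep the three existing maps, because they may make a useful inhibited-state comparison. For now, report only that you detected no agonist-dependent change in the presence of CHS.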